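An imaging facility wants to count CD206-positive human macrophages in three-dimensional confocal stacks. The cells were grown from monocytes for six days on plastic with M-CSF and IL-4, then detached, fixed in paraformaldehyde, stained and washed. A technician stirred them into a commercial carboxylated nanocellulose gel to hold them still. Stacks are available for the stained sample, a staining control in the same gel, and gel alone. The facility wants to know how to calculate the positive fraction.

Each cell's measured brightness is the sum of specific antibody signal, nonspecific signal and optical background. The specific part reflects how much CD206 the cell made while it was alive.

A gel can alter that part when living monocytes spend days differentiating inside it without cytokines. In that setting its anionic group matters, and carboxylate yields roughly half as many positive cells as phosphate. These cells, however, were fixed before they touched the gel. Their receptor content was already set, so the gel can affect only the optics, and the carboxylated product will do.

The ordinary calculation therefore follows. Use the gel-only stacks to estimate background at each depth, and subtract it from each segmented cell. What remains in the staining control is nonspecific signal, so set a threshold near the top of that distribution, such as its 99th percentile. If P of N intact cells exceed the threshold, the positive fraction is P/N. Keep acquisition settings constant, and restrict counting to depths where the signal has not faded.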